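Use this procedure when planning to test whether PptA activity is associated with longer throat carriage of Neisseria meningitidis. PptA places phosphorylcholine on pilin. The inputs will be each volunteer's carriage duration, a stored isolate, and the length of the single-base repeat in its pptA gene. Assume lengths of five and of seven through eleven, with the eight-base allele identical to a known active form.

1. Put eleven-base isolates in the OFF group, with seven, nine and ten. In meningococci, eleven stays in frame yet yields no detectable modification, so grouping by frame mixes inactive isolates into the ON group.
2. Assign eight to ON, and hold five aside, since its function remains unproven.
3. Assay several five-base isolates on denatured blots, which avoid masking by pilin sugars. Include active and frameshifted controls, and confirm pilin so that blanks are meaningful.
4. Assign those isolates only on consistent results with working controls, then compare carriage durations.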